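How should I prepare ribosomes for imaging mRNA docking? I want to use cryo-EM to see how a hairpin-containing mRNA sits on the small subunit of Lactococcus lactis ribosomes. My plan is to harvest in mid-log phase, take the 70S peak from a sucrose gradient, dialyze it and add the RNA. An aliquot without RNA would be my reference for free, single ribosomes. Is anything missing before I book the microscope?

Most people take the log-phase 70S peak as pure monomers, but that peak does not guarantee monomers on the grid. In at least one L. lactis strain, the dialyzed fraction shows plenty of 100S dimers. This species pairs its ribosomes using long-form hibernation promoting factor (HPF), and the contact is between the 30S subunits, which is also where your RNA docks.

Freeze a screening grid after dialysis and before adding RNA. Count a few hundred ribosomes in areas where particles are well spread. Call a pair a dimer only if it is joined 30S to 30S, and confirm that contact in 2D class averages, since neighbors can touch by chance.

If you find few dimers, go ahead and report their level. If you find many, the aliquot cannot represent free ribosomes, although it could supply particles for anyone wanting a dimer structure. In that case, first try a strain lacking HPF or its C-terminal domain, and screen it the same way.

Book a short screening session now, and save your RNA for a batch that passes.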